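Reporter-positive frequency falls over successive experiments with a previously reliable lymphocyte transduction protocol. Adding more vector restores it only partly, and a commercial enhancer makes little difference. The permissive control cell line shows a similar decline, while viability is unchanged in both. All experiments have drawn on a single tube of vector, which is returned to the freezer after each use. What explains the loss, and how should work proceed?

The vector has most likely lost infectivity through repeated freezing and thawing. A parallel decline in the permissive line, with unchanged viability, points to the shared stock, and enhancers cannot rescue inactive particles.

Retire that tube. To confirm, titrate it beside an untouched aliquot or new lot on the control line, reading at 72 hours and calculating titre from wells that are 5 to 20% positive. If an untouched aliquot is also weak, check the freezer records and obtain a new lot. If that fails too, check shared reagents and cytometer settings.

Resume the original protocol with fresh vector, stored at −80°C in single-use aliquots. Titre one after freezing so that doses reflect a single thaw, and repeat any comparisons that depended on equal dosing across the affected experiments.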